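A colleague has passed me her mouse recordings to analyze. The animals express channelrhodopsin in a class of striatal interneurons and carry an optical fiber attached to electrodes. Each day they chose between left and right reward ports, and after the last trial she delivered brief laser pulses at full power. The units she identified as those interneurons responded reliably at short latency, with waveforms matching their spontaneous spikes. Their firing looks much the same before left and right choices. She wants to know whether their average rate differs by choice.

Most people would start with a paired comparison of firing before left and right choices, and I think that is right here.

The laser setting would concern me if we were using light to change the animals' decisions. In that kind of experiment, an effect at low power can disappear or reverse at maximum, so a null calls for weaker doses with controls at each. But her pulses came after the last trial. They served only to identify the cells, and every choice and spike in my comparison occurred with the laser off. There is no light-driven behavioral effect to titrate.

I'll count spikes in a fixed window before movement, calculate each unit's mean rate for each side, and take the difference. I'll estimate the average difference and its confidence interval with units nested within mice, after the usual checks on sorting quality.

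If that interval excludes differences large enough to matter, I'll report that average firing is similar before the two choices. The existing recordings are suitable, so I can start today.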